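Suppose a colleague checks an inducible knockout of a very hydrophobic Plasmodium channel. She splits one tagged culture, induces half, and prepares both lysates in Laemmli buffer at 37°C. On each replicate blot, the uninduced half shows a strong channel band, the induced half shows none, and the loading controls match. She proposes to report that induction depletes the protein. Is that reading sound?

Yes. Sample temperature deserves suspicion when a hydrophobic protein fails to show up at 37°C in the first place. Informal experience with one Plasmodium protein indicates that room-temperature incubation can reveal such a band. Here, however, the uninduced lanes show this same channel surviving the same preparation and transferring well, with a signal far above the detection limit. With matched loading and consistent replicates, the difference follows induction. She should keep her 37°C protocol and report that the channel is depleted to below detection.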